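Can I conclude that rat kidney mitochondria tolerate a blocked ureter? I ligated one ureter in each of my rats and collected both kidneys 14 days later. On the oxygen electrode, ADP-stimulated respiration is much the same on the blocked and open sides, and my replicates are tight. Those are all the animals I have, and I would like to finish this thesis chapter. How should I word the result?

Using the open side as the control is common, but it erases anything that happened to both kidneys:

Blocked − open = (blocked − sham) − (open − sham).

If each side lost a third of its respiration, you would see no difference, however precise your electrode. The open kidney filters more and shares the injured animal's blood. In mice, its mitochondria can be substantially impaired by day 14. That evidence is limited, so rats need their own check.

For now, write: "No difference was detected between kidneys. This design cannot distinguish no effect from a bilateral effect."

To settle it, run a new cohort with concurrent sham-operated rats. Prepare sham, open and blocked kidneys together at equal protein concentration. Test both pyruvate plus malate and succinate plus rotenone, since one can miss a defect that the other reveals. Calculate confidence intervals for all three contrasts, pairing sides within rats. Blocked versus sham tells you about tolerance. The open side counts as normal only if its interval against sham rules out a meaningful change.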